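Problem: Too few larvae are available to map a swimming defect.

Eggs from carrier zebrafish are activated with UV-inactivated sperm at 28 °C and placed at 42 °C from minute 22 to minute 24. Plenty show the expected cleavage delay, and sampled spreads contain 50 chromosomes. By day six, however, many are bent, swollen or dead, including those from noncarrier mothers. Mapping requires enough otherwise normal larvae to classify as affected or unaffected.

Likely cause: The heat arrives as the first mitosis is beginning. It can double the genome perfectly well at this stage while harming development, so neither correct chromosome counts nor frequent stalls clear the protocol. Collecting more eggs leaves the same share of damaged larvae to be mistaken for mutants.

Remedy: Advance the start to 18 minutes, keeping the temperature and duration. This targets the most tolerant stage, a gap of about two minutes separating pronuclear fusion from prophase. Use a mesh-bottomed tube for abrupt transfers.

Check: Locate the end of fusion in unheated embryos fixed at two-minute steps and stained for DNA, α-tubulin and γ-tubulin. Then divide several noncarrier clutches among starts every two minutes from 12 to 24. Wider spacing can skip the peak. Keep regular one-cell and two-cell stalls alike. For each start, multiply the fraction stalling cleanly by the fraction of those normal at one day, then by the fraction of those with swim bladders at five to seven days. Resume mapping with a time that gives both enough larvae and few background defects.

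Limits: Substantial losses will remain. Support for the health advantage is modest, and a gain per egg needs confirming in your own counts.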